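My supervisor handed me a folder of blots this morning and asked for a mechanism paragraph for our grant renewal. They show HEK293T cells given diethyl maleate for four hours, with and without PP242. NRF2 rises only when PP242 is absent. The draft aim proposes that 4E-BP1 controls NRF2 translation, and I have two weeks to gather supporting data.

The aim hangs on one compound. NRF2's fast turnover makes the story attractive, but it does not establish a need for mTORC1. In this line PP242 can block induction that Torin1, rapamycin and starvation all spare. That evidence is narrow and other groups' findings are inconsistent, so I must check with diethyl maleate myself.

I will spend the first week running all four treatments beside vehicle, with and without activator, at one oxygen level. Torin1 is the arm I cannot skip, since it hits the same active site with different chemistry. I will begin at 250 nM and match it to PP242 on phospho-S6K and phospho-4E-BP1 suppression. My readout will be stimulated minus unstimulated NRF2, corrected for loading and tested against the vehicle response.

Should Torin1 reproduce the block, I will propose genetic confirmation. Should only PP242 work, the effect is probably off-target and the aim needs rewriting. Meanwhile, my paragraph will say that PP242 prevents induction and that mTOR may not be responsible.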